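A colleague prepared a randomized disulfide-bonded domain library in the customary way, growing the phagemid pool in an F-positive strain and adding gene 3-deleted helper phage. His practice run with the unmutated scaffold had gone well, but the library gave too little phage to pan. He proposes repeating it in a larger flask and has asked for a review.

Extra volume is unlikely to cover a shortfall that can reach several logs. The practice run lacked harmful variants, which may spread between producers through F pili, although that cause remains unconfirmed. He can check for suppression by seeing whether library cells depress the parent's output in a mixed culture.

He should purify the plasmid pool from helper-free cells and electroporate it into an F-negative strain that already holds the helper genome, aiming for three transformants per clone. Every round's phage should be produced there, with F-positive cells kept for cloning, titering and recovering selected phagemids.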